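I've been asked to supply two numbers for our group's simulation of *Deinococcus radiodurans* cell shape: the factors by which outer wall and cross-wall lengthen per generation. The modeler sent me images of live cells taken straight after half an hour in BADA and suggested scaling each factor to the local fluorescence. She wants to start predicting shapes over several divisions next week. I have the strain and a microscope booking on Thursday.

Septa in this species take up essentially no BADA during such a pulse, even as they are being built. If I scale by fluorescence, I'll hand her a cross-wall that never grows, and every simulated division will inherit the error. I can't even reliably tell single cells from sisters in her pictures.

Still, if the dye stays where it lands, green identifies old periphery and its absence identifies old septum. I can get both factors from lengths, provided I can see the dark part.

On Thursday I'll put exponential cells in about 30 µM BADA at 30 °C. After 15 minutes I'll add 15 µM Nile Red to show the membranes, wait another 15, and wash. I'll image some at once, channel by channel, looking for septa that appear only in red. That check matters, because the pattern is thinly documented and weak septal labeling hasn't been excluded.

The rest goes back into the incubator for one doubling, probably near 130 minutes. I'll time that and compare it with an unstained culture. Then I'll image a fresh sample, since filming with both lasers could stall the cells.

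I need 40–50 pairs at each time from independent cultures, all symmetric, just separated, and free of new ingrowth. Initially I'll record one cell's completely green outer wall and its red-only septum. Afterward I'll record both types around the outside of a daughter pair, where the old septum has ended up, ignoring the newly built one.

I'll fit ellipses to the membranes and integrate √(a²sin²t + b²cos²t) over each arc's parametric angle t, with a and b the semi-axes. Taking unlabeled arcs from the perimeter leaves the green length. Mann–Whitney tests will tell me whether each length increased.

Her outer-wall factor is then mean final green length over mean initial green length. The corresponding red-only ratio describes the wall that began as septum.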